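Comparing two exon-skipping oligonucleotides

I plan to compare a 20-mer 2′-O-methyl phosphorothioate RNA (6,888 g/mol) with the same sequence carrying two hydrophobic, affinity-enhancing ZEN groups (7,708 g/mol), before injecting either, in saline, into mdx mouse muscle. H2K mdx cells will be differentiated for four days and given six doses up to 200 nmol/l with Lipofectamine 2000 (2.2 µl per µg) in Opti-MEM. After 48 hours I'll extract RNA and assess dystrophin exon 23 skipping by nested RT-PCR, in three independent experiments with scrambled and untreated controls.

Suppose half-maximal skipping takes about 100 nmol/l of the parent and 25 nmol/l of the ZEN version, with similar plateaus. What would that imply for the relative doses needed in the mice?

Let's start with what lipofection does: it packages a polyanion, carries it into the cell and helps it escape from endosomes. That works well for ranking sequences of one chemistry, because we can assume their unaided delivery would be similar. In saline, a phosphorothioate has to spread through muscle, bind surface proteins, enter fibres and escape endosomes on its own.

Do our two compounds share those properties? We have little reason to think so. Two hydrophobic groups can change protein binding, membrane retention and packaging with Lipofectamine. ZEN could therefore bind its target better while reaching the nucleus less often unaided. We would need a fourfold delivery penalty to erase the advantage, which is quite plausible when only a tiny fraction of naked oligonucleotide arrives productively. Leaky mdx fibres help entry, but don't guarantee equal delivery.

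We also dose lipid by mass, so ZEN gets 7,708/6,888, or about 12%, more lipid per mole. That is unlikely to explain a fourfold shift.

So we can say ZEN is about four times as potent when lipofected, but we can't infer a quarter of the molar dose in mice. The advantage could well vanish or reverse. We should first compare both on differentiated H2K cells without lipid, at roughly 0.5 to 10 µmol/l for several days. Then we inject matched molar doses into opposite tibialis anterior muscles at several levels, using 1.12 times the mass for ZEN, and let those curves set the dose ratio.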